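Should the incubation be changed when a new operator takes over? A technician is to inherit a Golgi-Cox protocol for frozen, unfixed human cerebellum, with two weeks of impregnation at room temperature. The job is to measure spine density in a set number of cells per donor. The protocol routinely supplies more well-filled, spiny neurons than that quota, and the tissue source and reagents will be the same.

No adjustment is needed. Temperature deserves attention when warm incubation of this kind of tissue leaves too few neurons or poorly stained spines, sometimes behind a reassuring scatter of long dendrites. Here the slides already provide more fully stained, spiny cells than the job requires, so there is no shortage to fix. Moving to 30 days in ice water would add over two weeks and could shorten the visible dendrites. Train the new operator on the existing room-temperature protocol and carry on with the usual slide checks.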